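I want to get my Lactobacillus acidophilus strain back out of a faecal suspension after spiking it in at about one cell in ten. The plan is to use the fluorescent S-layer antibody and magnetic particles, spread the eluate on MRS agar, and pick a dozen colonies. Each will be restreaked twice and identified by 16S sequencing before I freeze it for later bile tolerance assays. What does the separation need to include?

I should assume that the eluate will contain live cells of other species. They come through this capture despite the antibody's strong preference, and some grow on MRS, at something like one colony for every hundred of the target.

If I were measuring bile tolerance directly on the eluate, I could end up crediting L. acidophilus with another organism's survival. For an eluate that had to be clean, I would give the bead-bound sample 15 minutes at 37 °C in 0.25% trypsin-EDTA before loading, and then verify its purity.

But everything I assay will descend from a single colony, purified and identified. A stray species costs me one wasted pick, regardless of how it reached the plate. The magnet only has to make the right colonies easy to find, and normal washing achieves that.

So I will label, remove excess antibody, add the particles, wash, and run the column as usual. Then I will plate dilutions, restreak well-separated colonies and freeze those confirmed as L. acidophilus.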